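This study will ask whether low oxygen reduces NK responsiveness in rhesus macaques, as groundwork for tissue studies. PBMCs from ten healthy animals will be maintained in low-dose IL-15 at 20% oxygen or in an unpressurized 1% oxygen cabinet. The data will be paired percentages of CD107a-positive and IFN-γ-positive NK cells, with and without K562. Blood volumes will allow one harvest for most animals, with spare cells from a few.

The conventional design takes one harvest after a week to maximize exposure, but that can miss suppression that has already passed. In healthy human PBMCs given low-dose IL-15 and pressurized 1% oxygen, both markers are down on day 3, while day 7 brings equal CD107a and increased IFN-γ. Our species differs, and pressure itself boosts degranulation, so that equality may not occur in our cabinet.

We will therefore use the spare cells to pilot days 3 and 7. Challenges will last five hours at the oxygen level used for culture. For each animal and marker, we will calculate (hypoxic stimulated − hypoxic unstimulated) / (normoxic stimulated − normoxic unstimulated). Both corrected arms will be tabulated too, so that weakening controls are not read as recovery. We will make no inference about killing without measuring target death, which can be reduced even when CD107a is normal.

If early suppression of either marker wanes in the pilot, the main study will harvest on day 3. If suppression lasts through the week, it will harvest on day 7.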